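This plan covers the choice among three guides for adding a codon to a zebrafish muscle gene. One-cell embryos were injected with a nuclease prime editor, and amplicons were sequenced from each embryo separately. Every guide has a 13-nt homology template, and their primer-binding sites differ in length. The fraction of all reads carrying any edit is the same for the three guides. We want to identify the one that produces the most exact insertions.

The customary ranking uses exact reads as a share of edited reads, which misleads when that denominator changes. An abasic spacer on an armless guide, for example, can remove scaffold-containing products in embryos and improve the share without adding exact alleles.

Here, however, the edited fraction is equal across guides. Multiplying each share by that common fraction gives exact reads over all reads and preserves the order. Each guide also already has the short arm that favors exact insertion. We will rank as usual, show variation between embryos, and advance the leading guide.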